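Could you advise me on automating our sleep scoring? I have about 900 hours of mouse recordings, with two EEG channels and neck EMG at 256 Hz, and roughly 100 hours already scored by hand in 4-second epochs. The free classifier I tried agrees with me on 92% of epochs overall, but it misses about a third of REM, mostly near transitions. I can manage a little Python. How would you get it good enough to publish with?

I'd train a classifier on your own 100 hours and give it temporal context, since transitions are hard to call from one epoch. Those 90,000 epochs are plenty, provided they span several mice and all your conditions.

Use LightGBM in Python, with log delta, theta, sigma and gamma power from each EEG channel, the theta/delta ratio and EMG amplitude, normalized per recording. Add the same features for five epochs on either side, and weight the classes so that REM counts for more. Smooth lightly, and flag direct wake to REM transitions for review instead of forbidding them, especially if narcolepsy is plausible. If you'd prefer less coding, retraining AccuSleep is a good alternative.

Validate by holding out whole mice, because random epoch splits flatter the result. Report precision, recall and F1 for each state, since REM is too rare to affect overall accuracy much. A REM F1 around 0.85 to 0.9 is a reasonable target. Check also that REM minutes and bout lengths match hand scoring in every experimental group.

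Have a colleague blindly score about five hours, because people disagree at transitions too, and your agreement gives a realistic benchmark. If the model still falls short, review its low-confidence epochs and REM boundaries by hand, blind to group. Semi-automated scoring is perfectly publishable.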